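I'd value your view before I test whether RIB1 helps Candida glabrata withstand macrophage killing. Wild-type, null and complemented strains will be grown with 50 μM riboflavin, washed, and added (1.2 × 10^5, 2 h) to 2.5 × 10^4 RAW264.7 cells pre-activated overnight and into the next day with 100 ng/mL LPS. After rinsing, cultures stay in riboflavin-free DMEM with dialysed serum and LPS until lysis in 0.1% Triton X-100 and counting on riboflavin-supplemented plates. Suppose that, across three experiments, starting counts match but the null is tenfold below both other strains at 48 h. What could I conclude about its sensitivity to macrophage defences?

Colony counts at 48 h reflect the starting number, plus growth, minus death from any cause. Matching starting counts argue against unequal uptake, but they do not separate growth from killing over the following two days.

RIB1 encodes GTP cyclohydrolase II, which catalyses the first step of riboflavin synthesis, so the null is a riboflavin auxotroph. Riboflavin-free DMEM with dialysed serum removes almost all of its external supply. Stores from the preculture may support a few divisions, and macrophages may provide a little, but the mutant should then stall. The wild type and complemented strain make their own riboflavin, and C. glabrata replicates inside macrophages, including activated ones. At nearly five yeast per macrophage, any that escape or survive rinsing can also multiply in the medium.

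A tenfold gap requires only about 3.3 extra doublings in 48 h, which is well within reach. The proposed result would therefore be expected even if macrophages killed all three strains equally well, or killed none. Starvation could also reduce the mutant's viability without any host attack. Supplemented plates recover the survivors but cannot restore the missed divisions, and complementation ties the defect to RIB1 without identifying its cause.

The supported conclusion is that RIB1 is needed for normal accumulation of viable yeast in this riboflavin-deprived co-culture. Increased sensitivity to macrophage defences is not shown, and failure to grow is the likeliest explanation. Testing sensitivity requires each strain in the same medium without macrophages, with counts at early times such as 2, 4, 6 and 24 h expressed against its own starting value. A riboflavin-supplemented co-culture would test nutritional rescue. An actual fall in mutant numbers that exceeds the loss from starvation alone, ideally relieved by inhibiting the oxidative burst, would support greater susceptibility to killing.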